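Added just as chromosomes separate, the drug MG132 halts division in some human cells, while fly S2 cells carry on. The fly cells are sensitive too, but need dosing thirty to sixty minutes ahead, probably because uptake is slow.

An enzyme refolding with a helper protein can also seem unresponsive. The helper keeps recapturing its subunits and delays their assembly, so early readings miss activity that appears later. Both tests pass judgement before the slower system has had time to answer.

**Exercise**

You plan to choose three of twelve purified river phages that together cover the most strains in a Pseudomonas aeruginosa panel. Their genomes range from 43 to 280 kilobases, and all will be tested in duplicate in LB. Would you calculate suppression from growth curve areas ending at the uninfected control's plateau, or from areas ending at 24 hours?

**Solution**

Such varied candidates may work at very different rates, and an early finish credits only the rapid ones. A late-lysing phage is like the drug in fly cells, and stopping at the plateau is like taking the enzyme's first reading. Its coverage would be undercounted, and you might discard the best member of your trio.

Use 24 hours. Some phages, including certain jumbo phages, let a culture track its control into stationary phase and only then lyse it. Genome size alone will not identify them, so integrate every pair from infection to 24 hours, reading every 15 minutes. Take an infected-to-control area ratio below 0.8 as a working threshold, if it clears the control scatter. Note the time of crossing separately, and choose for complementary coverage with the late lysers included.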